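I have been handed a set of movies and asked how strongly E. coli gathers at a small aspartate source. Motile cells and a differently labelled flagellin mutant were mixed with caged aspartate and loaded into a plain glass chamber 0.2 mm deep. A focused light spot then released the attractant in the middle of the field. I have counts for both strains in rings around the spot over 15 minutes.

My first question is whether the mutant is present where I need a baseline. It might not be if the suspension had been loaded around a gel plug, where a leftover layer of cell-free liquid can keep non-swimmers away throughout an assay. Here the source was created inside a suspension already in place, so there was no such layer to cross.

I will use the mutant as planned. For each time point, I will scale both strains to their distant densities and divide motile by mutant, ring by ring.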